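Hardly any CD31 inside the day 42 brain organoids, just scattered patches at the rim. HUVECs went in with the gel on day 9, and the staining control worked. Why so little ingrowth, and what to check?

Most likely the HUVECs died back before they could invade. They persist poorly in neural medium without growth factors and supporting cells, and rim patches are a common result. I'd consider these causes in order:

1. They lacked support. Look for early networks that later faded. Try 50 ng/mL VEGF, fresh at each feed, with low-passage HUVECs and about one pericyte or mesenchymal stromal cell per five HUVECs.
2. The gel came away and took them with it. Check old images for torn drops or suddenly bare organoids, especially after any shaking began. Gradual thinning is normal and helps deliver cells to the tissue. For shaken drops, start at about 80% matrix, even if it sprouts poorly alone, and allow three or four static days.
3. They survived but stayed outside. Healthy cells in the gel that stop short of the tissue suggest this. Nearly undiluted gel can delay their arrival, so if you used that, compare it with 80% on your organoids. Otherwise, attach the cells overnight before embedding, or mix them in at initial aggregation.
4. You missed internal vessels. If you stained whole mounts, cut central cryosections, because a positive control doesn't prove antibody penetration.

Start by staining spare sections for VE-cadherin or ERG. Next time, use labelled HUVECs and fix a few organoids 3, 7 and 14 days after embedding, with and without VEGF, to separate death, shedding and failed entry.

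If they persist but still won't enter, mixing in roughly 20% ETV2-inducible stem cells at aggregation is a better route to internal networks.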